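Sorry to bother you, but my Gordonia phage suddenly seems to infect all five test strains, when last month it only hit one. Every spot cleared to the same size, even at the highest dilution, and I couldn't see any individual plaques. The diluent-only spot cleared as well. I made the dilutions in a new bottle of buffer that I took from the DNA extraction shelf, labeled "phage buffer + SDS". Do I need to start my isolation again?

No, your phage stock should be fine. The SDS in that buffer is almost certainly responsible: it's a detergent that kills the bacteria, which explains why even the diluent-only spot cleared.

1. Discard those dilutions and make new ones from your original lysate in fresh, SDS-free phage buffer.
2. Repeat the test on all five strains, spotting each buffer alone as well. Only the SDS buffer should clear.
3. Look for individual plaques at higher dilutions before counting any strain as a host. You'll probably see last month's pattern again.

If SDS got into the stock itself, titer it on the original host and, if needed, regrow it from an earlier lysate or saved plaque. Including that diluent control was a good call.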